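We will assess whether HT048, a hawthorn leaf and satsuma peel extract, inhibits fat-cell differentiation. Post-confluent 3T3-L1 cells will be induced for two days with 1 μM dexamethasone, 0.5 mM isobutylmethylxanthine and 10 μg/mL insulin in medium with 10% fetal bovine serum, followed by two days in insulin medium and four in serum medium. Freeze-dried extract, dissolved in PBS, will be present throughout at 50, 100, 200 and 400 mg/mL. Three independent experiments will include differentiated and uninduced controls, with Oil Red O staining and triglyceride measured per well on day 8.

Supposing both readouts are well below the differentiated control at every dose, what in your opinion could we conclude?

Oil Red O and triglyceride per well both fall when cells fail to differentiate, but also when they die, detach or miss the divisions that follow induction. Their agreement cannot separate these explanations, and neither control reveals toxicity.

The stated doses make injury very likely. A range of 50 to 400 mg/mL is 5 to 40% extract by weight per volume. If the solids were mostly small molecules of roughly 200 to 400 Da, they would add roughly 125 to 250 mOsm/L at the lowest dose and 1,000 or more at the highest, to medium near 300. Plant acids and polyphenols would add further stress over eight days, and the PBS stock would substantially dilute the medium. Micrograms per milliliter may have been intended. At those doses true inhibition is plausible, although cell loss would still need measuring.

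As written, the result would show only that treated wells contain less lipid, most probably because the cells were damaged or killed. It would not establish inhibited differentiation. The units should be checked and the experiment run at 50 to 400 μg/mL with matched vehicle, measuring viability and DNA or nuclear counts through day 8. Lower triglyceride per cell, with reduced PPARγ and FABP4 in healthy monolayers, would support inhibition.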